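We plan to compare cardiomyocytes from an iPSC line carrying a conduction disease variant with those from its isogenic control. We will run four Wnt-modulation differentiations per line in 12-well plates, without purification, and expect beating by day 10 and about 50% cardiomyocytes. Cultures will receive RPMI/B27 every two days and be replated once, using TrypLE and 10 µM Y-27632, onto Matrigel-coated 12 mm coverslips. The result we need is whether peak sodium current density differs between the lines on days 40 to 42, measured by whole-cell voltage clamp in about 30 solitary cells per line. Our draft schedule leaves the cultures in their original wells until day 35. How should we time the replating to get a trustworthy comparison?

My first thought is that day 35 is sensible, since it leaves 40 − 35 = 5 to 42 − 35 = 7 days before recording. I want to see whether anything in these cultures overturns that.

By day 35, the myocytes will be embedded in matrix and non-myocytes, so TrypLE may release them unevenly. Harsh trituration could kill larger cells, and straining could remove those left in clumps. That might select different populations from the two lines, and replating around days 12 to 15 would be gentler.

But what lands on the coverslip with them? About half the cells are non-myocytes, many able to divide, and there is no purification or second replating. Given several weeks, they would probably overgrow the solitary cells I need. Any myocytes that stayed isolated would also have matured without the neighbours that help organise sodium channels. Early replating seems to trade a possible yield problem for a likely recording problem.

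Could I go later, to day 38 or 39? That limits overgrowth, but I would be recording while cells recover from proteolysis, detachment and Y-27632. Surface channel numbers and capacitance could both be changing, and both enter current density. If the variant affects trafficking, I might mistake slower recovery for a steady difference. Five to seven days allows reasonable recovery, while sparse seeding should preserve isolated cells.

Cells may still spread between days 40 and 42, but recording both lines on each day keeps that drift from masquerading as genotype.

So I would keep day 35, seed sparsely, remove Y-27632 after 24 hours and resume normal feeding. I expect enough recovered, solitary myocytes for a fair comparison. I am fairly confident of the timing and less sure of the dissociation yield.

My two precautions are to rehearse the day 35 dissociation on a spare well of each line from an earlier batch, checking viability and what remains undissociated, and to balance the 30 cells across recording days and all four differentiations, treating differentiation as the biological replicate.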